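How can an effective treatment produce no difference? In one mouse line, DNA inserted to allow later deletion of the Atf4 gene already prevents the protein from being made. Deleting the gene then appears inconsequential beside these deficient controls.

Similarly, an antiviral coating may seem to fail against uncoated steel, which itself depletes some viruses during prolonged wet contact. In each case the control has already done much or all of the treatment's work.

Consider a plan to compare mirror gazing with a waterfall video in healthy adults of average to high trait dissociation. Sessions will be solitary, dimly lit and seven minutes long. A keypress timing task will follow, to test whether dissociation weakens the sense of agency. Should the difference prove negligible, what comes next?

Ask first whether the lone reference condition leaves people as it found them, since one that mimics the treatment erases the contrast. The waterfall matches the insertion and the steel, and could lead us to dismiss a real loss of agency.

Passive nature viewing under these conditions raises depersonalization and derealization in just such participants. Repeat the experiment with controls reading a neutral factual article, holding room, lighting and duration constant. Mice offer a true wild type, but reading is only an apparently better baseline, which still raises absorption. Therefore measure both states before induction, after it and after the task, and confirm that the readers' depersonalization and derealization stay level before interpreting their timing.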